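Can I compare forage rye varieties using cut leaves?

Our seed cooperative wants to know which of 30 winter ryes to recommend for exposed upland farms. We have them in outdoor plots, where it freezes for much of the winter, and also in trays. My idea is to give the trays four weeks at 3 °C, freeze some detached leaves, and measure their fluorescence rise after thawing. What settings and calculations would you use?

Use the outdoor plots, and wait until late winter. In wheat and triticale, leaves hardened above freezing or picked early are poor guides to survival. Their photosynthetic membranes may need natural freezing before they reflect the whole plant, though that is unproven. Applying this to rye is an extrapolation, so check your first ranking against whole-plant regrowth after freezing.

After weeks of frost, but ahead of spring growth, take about ten unblemished leaves per variety from across the plots. Put them in bags with ice for nucleation. Run a dark freezer from 0 down to −18 °C at 1.5 °C per hour, stay there four hours, and return equally slowly to 2 °C. Give the leaves 30 minutes of darkness at room temperature, then apply a saturating pulse and save Fo, F300 at 300 µs, FJ at 2 ms, and Fm.

Your spreadsheet needs φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo). These give four measures on which hardier varieties should score higher:

- Trapping is φPo × Fo.
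- Electron transport is φPo × (1 − VJ) × Fo.
- Reaction-center density at Fo is φPo × (VJ/Mo) × Fo.
- Reaction-center density at Fm is φPo × (VJ/Mo) × Fm.

Before recommending anything, correlate the variety means for each measure with dissipation, which is Fo minus trapping. Keep dates separate. You want four negative coefficients. Positive or mixed signs suggest that the plants need longer in the cold, so return later.

Once that holds, see whether all four rise with electron transport per reaction center, (Mo/VJ)(1 − VJ). If they do not, field injury may be excessive, although the ranking can still be useful. With badly damaged foliage, rely on regrowth instead.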